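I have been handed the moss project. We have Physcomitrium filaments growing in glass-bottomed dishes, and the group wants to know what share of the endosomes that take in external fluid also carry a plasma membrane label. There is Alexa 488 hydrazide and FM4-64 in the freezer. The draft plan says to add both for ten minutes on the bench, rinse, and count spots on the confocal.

Both dyes must first cross a wall, which may delay them unequally. Vesicles formed meanwhile would carry one colour and look sorted. I will therefore prechill the filaments to pause endocytosis, load both dyes together on ice for about 45 minutes, wash cold, and only then warm them. My score will be double-labelled spots divided by all Alexa-positive spots. The timing rests on limited Chara evidence, so I must confirm that moss recovers, extend loading until overlap plateaus, and compare with a warm pulse given the same chase.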